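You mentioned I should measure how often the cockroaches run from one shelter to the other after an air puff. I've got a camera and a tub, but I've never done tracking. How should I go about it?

I'd score the first videos by hand in BORIS, which is free, since counting shelter changes doesn't require tracking.

1. Put two identical dark shelters about 30 cm apart on a pale, matte floor. Smear petroleum jelly around the upper walls to prevent escapes.
2. Fix the camera overhead and film at 60 frames per second with locked focus and exposure. Use dim red light, or infrared if your camera sees it, and include a ruler.
3. Test one roach at a time after 10 to 15 minutes of settling. Puff through a hole in the occupied shelter from a fixed distance, with a cue visible on camera.
4. Pilot about ten animals with five puffs each, three minutes apart to limit habituation. Mix in sham trials, and clean and air the tub between animals.
5. Record whether it left, its latency, and whether its whole body entered the other shelter within 60 seconds. Calculate the proportion of trials with a crossing for each animal.

If you also want speeds and routes, ezTrack works well for one dark animal on a pale background. Count a crossing from leaving one shelter to entering the other, including pauses, because roaches run in bursts. Treat disappearance at an entrance as sheltering, and check about 20 trials against your hand scores.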